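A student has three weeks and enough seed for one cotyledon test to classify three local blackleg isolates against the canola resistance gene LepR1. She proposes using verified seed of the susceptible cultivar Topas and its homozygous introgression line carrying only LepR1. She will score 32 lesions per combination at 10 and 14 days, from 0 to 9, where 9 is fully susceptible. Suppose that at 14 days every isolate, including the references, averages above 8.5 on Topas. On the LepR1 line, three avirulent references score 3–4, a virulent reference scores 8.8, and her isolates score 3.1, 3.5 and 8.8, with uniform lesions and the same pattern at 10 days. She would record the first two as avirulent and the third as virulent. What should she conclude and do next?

With seed for only one test, she needs the contrast to be readable the first time. Her low and high scores differ by more than five points. The 32 lesions may not be independent, since four often share a seedling, but even eight plants with a standard deviation of one point give a standard error near 0.35. I can't see sampling noise bridging that gap.

Could the first two isolates merely be weak? Both exceed 8.5 on Topas, although that scale saturates and might let a slow isolate catch up by day 14. But the pattern is already there at day 10, and their scores of 3.1 and 3.5 sit among three known avirulent references. Poor inoculum or slow growth doesn't explain that well.

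I wonder whether 3 to 4 is too much disease to call resistance. As I understand LepR1, it can permit a limited lesion, and the references show directly what its resistance looks like in this test. Might warmth or faulty seed have disabled it and produced the third isolate's 8.8? Then the avirulent references should have broken through as well, and they didn't.

A different resistance gene would be a real alternative in an unrelated cultivar. Here she has verified, homozygous material carrying only LepR1, compared with its own susceptible background. A mixed isolate might blur the classification, but I would expect uneven lesions or intermediate scores, and she has neither.

Finally, I know that some blackleg avirulence genes mask recognition of others, so virulence doesn't always mean that the corresponding gene has been lost. That would matter if she were claiming a genotype. She is recording behaviour on LepR1, and the third isolate matches the virulent reference whatever the mechanism.

About a week to raise seedlings and two weeks to score uses her available time, and I find nothing that calls for more. I am very confident in her reading. She should record the first two isolates as avirulent and the third as virulent on LepR1 in the cotyledon test, and write it up.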